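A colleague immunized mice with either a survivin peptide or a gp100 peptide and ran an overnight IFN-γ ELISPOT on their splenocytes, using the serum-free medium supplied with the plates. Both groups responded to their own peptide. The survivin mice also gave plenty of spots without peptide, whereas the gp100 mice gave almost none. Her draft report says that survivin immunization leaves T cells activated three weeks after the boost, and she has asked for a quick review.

The draft credits the mice with activity that may have begun in the well. Serum-free media can contain proteins that stimulate cells primed by just one immunogen, so the clean gp100 wells cannot clear the medium. She should split every mouse's cells between kit medium and base RPMI without serum, albumin or serum substitute, which supports a 24-hour assay. Each medium needs no-peptide, irrelevant-peptide and matching-peptide wells. If background returns only in kit medium and the peptide response survives in RPMI, she should report medium-dependent background and use RPMI for both groups.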